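The sludge test for biodegradability is supposed to tell us how much of a polymer microbes consume. It follows the disappearance of dissolved carbon, but carbon can disappear uneaten, probably by clinging to solids. In general, a measure that several processes can move will flatter the one that it is named for.

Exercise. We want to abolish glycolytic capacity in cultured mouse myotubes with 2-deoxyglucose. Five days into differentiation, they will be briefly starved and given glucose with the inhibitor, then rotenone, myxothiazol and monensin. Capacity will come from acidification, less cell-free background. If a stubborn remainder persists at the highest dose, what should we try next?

Solution. A fall in pH, like a fall in dissolved carbon, has several possible causes, and our arithmetic recognizes only one. Acid unrelated to glycolysis would be the counterpart of uneaten carbon, making a complete block look partial.

After respiratory inhibitors and monensin, MCF7 cells without sugar show an unexplained 15–18% of their glucose capacity, which standard corrections leave in place. Myotubes may have such a floor too, so look for it before adding a second inhibitor. Prepare glutamine-only and pyruvate-only wells with identical starvation, injections and timing. A similar remainder there would undermine the case for continued use of the added glucose, though it would not exclude glycolysis from stored glycogen. Report their values relative to uninhibited glucose wells and, since subtraction is unvalidated, state percentage inhibition both before and after removing them.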